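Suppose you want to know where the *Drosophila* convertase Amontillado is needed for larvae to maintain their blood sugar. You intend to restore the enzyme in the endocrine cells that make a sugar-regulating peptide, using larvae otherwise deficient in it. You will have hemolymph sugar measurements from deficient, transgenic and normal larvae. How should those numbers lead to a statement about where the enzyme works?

A rescue measurement records whether the animal got enough active product, and carries no record of where that product was cut. The design follows from this.

1. Recovery requires a transgene to make enzyme, the enzyme to meet a suitable precursor, and the product to reach its target. None of these requires the targeted tissue to be the normal source. Recovery therefore shows that the transgene is sufficient.

2. One successful transgene points to a location only if others fail. In one *C. elegans* dauer assay, the related convertase EGL-3 rescues when aimed at neurons, intestine or, partly, muscle, although its main substrates are neuronal. Labs get different results with different phenotypes, and full, cell-restricted rescue is common. In flies, broad rescue is thus something to check for. Drive the enzyme separately in the peptide-producing cells, gut and muscle.

3. A failure means little if nothing was expressed. Include a co-transcribed fluorescent reporter and confirm the signal in each tissue.

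4. Any tissue might rescue, so none can supply the baseline. Compare two or three lines per tissue with deficient siblings lacking the transgene. Calculate the fraction restored as (transgenic mean − sibling mean) / (normal mean − sibling mean).

5. If only the peptide-producing cells rescue, they are your candidate. If others do, list those transgenes as sufficient. Secreted enzyme, local processing of another peptide and driver leak could all give the same sugar reading, and a reporter can miss faint leak, so leave the cause open.

6. Everything so far concerns added enzyme, whereas your question concerns the native supply. The first thing to try is removing the native enzyme from each candidate tissue, alongside single-copy rescue. This may not resolve the matter, since a second source could cover the loss.

Run the tissue comparison first, and reserve the words "normal source" for a tissue where removal disturbs blood sugar.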